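Leave the magnesium out of a buffer, and intestinal glands growing in a dish can quickly float off, probably because the proteins anchoring them depend on it. Rinse that dish and you discard some of your hormone-producing cells. Your assay simply reports less hormone.

Now picture a patch of tiny hydrogel needles, pressed into skin under a loose weight, with drug solution on top. The patch can lift, so the needles never draw the water they need to swell, and you decide that the drug can't cross skin. In each case something came unstuck between setup and readout, and the number gave no hint of why it was low.

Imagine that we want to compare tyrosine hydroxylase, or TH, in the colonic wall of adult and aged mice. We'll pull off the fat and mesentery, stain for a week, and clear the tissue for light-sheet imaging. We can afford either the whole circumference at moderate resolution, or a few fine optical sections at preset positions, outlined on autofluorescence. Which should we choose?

Again we have plenty of opportunity for something to come unstuck. For the glands or the patch, read the outer muscle with its myenteric plexus. For the dish or the skin, read the submucosa. In newborn mouse gut, that muscle can be gone with hardly a sign in a micrograph. Whether older colon does this needs checking, but if aged tissue peels more, we would announce a nerve loss of our own making.

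Take the whole circumference. Reconstruct its surface in 3D, blind to age, and turn it over, looking for places where the muscle stops. Measure only where the myenteric and submucosal plexuses are both complete. Then attend to something neither analogy predicts: axon bundles from the mesentery are bright enough to inflate your mean, and an autofluorescence outline can keep them. Show TH, trace them from outside, and cut them out.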